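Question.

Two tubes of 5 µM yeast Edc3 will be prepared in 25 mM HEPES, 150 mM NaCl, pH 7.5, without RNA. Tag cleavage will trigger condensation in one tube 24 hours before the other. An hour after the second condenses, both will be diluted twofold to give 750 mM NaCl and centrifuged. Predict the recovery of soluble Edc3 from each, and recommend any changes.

Model answer. The tubes differ in how long their contents remain together unstabilised. Wherever molecules can still react or shift position, waiting depletes the original state and builds up its successors. Thawed, unfixed brain in a warm metal stain is an example, since it digests itself during the soak and ends up showing few neurons.

Here the original state is fresh condensate, and its successor is probably a matured, more resistant material. The older tube should therefore be harder to recover. This treatment is likely to hide the difference, however, by giving poor recovery from both. One might wrongly infer that age is irrelevant.

The reason is a particular property of Edc3. Its condensates resist salt, as they do glycerol, and form below 1 µM, well under the 2.5 µM left after dilution. They do dissolve in arginine, and less is needed at one hour than at 24.

Replace the salt step with 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine. Divide each supernatant's band intensity by that of an equal unspun volume. For preparative work, use the lowest concentration giving nearly complete recovery, added within the first hour.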